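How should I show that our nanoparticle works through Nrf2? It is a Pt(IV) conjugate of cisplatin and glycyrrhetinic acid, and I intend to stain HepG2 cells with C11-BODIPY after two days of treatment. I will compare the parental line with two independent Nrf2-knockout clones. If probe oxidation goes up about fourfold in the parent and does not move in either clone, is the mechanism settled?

Most people would confirm that the dye is not saturated and then declare the drug on-target. Even with headroom, that does not follow. Nrf2 also controls cellular reductants, and your conjugate needs reducing. Its response can disappear in the knockout while cisplatin's persists, probably because activation slows, though lower uptake or target loss could do it too. A second clone would share the same problem.

Start with vehicle, conjugate and free cisplatin on all three lines, as labs disagree on how well such knockouts respond to cisplatin. Include dose-matched ligand and cisplatin plus ligand, and show the baselines. Should both drugs fail, look for saturation or general resistance.

When only the conjugate fails, exposure is the deciding test. Collect each line at several times, measuring total platinum for uptake and using liquid chromatography–mass spectrometry for intact conjugate and free glycyrrhetinic acid. Do so whether glutathione is low or normal, because reduction can depend on protein cysteines instead. Claim Nrf2 dependence only once the clones remain unresponsive at comparable active-drug exposure.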